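Can a measurement manufacture its own discovery? Iron added to help an oxygenase enzyme can convert its peroxide product into a different compound of equal mass, probably by breaking an oxygen–oxygen bond. The enzyme then gets credit for a molecule that the assay made.

Likewise, PCR of an unspliced plant message, bZIP60, can produce a faint band of spliced size, probably because folded template is miscopied. A cell that has done no splicing then appears to have done some. Both procedures alter what they are supposed to reveal.

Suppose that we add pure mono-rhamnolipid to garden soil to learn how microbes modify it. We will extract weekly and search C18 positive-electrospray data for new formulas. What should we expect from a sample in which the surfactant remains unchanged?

Once again, reactive conditions come between sample and answer. The ion source takes the place of the iron or the PCR, and the surfactant is the susceptible material. Even unchanged, it may yield an extra formula that we would attribute to microbes.

Specifically, electrospray can apparently add rhamnose as well as remove it, creating di-rhamnolipid ions that can even populate molecular networks. Run the pure surfactant at the extracts' concentration, and overlay the traces of ions 146.0579 Da apart. Regard a weak heavier signal that exactly follows the mono-rhamnolipid as a suspected artifact, without assuming it is the parent. Consider microbial sugar addition only if a separate peak appears, normally earlier, matching a di-rhamnolipid standard.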